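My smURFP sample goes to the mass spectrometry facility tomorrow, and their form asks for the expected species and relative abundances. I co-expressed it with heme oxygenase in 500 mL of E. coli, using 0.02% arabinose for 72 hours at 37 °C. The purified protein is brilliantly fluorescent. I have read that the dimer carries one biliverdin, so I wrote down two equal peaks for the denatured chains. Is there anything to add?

Change your prediction to a dominant apo peak, roughly four times the holo peak about 583 Da above it. Loading depends on expression level, and your induction probably outruns the biliverdin supply, however bright the sample looks. That ratio rests on little evidence, so sum over both forms' elution, deconvolute, and calculate holo/(apo + holo) yourself.

One per dimer is no ceiling, either. At 0.002% arabinose, expect most chains to be loaded. Incubating that weakly induced protein with a tenfold molar excess of biliverdin should then fill nearly every site.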